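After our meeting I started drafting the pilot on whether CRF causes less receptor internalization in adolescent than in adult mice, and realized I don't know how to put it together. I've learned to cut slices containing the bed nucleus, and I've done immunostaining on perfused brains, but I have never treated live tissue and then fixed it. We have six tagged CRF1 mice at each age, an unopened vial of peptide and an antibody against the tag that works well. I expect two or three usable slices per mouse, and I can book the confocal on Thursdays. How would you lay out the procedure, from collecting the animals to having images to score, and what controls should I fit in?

I'd run one adolescent and one adult per day, at a consistent time, with a vehicle and a CRF slice from each. Anesthetize promptly with minimal handling, since stress releases endogenous CRF. Beforehand, dissolve the peptide as the supplier directs and freeze single-use 100 µM aliquots in low-binding tubes.

Cut 250 to 300 µm slices and halve them at the midline to double your conditions. Recover for an hour in carbogenated ACSF, then transfer matched halves to vehicle or 100 nM CRF for 30 minutes at 32 to 34°C, keeping both oxygenated. Use spare halves for fixation before treatment and for CRF plus a CRF1 antagonist, added 20 minutes ahead. Mesh inserts make transfers quick and gentle.

Move slices straight into cold 4% paraformaldehyde for two to four hours, then wash and store in PBS. Block in 5% serum with 0.3% Triton, and allow 48 hours in primary and overnight in secondary at 4°C, since these are thick sections. Stain both ages together, including a no-primary control and ideally untagged tissue. Mount with spacers. Friday slicing and Monday staining suit Thursday imaging.

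Collect 60x or 63x stacks with fixed settings, matching subregion and depth below the damaged surface. Score intracellular over total cell fluorescence blind, and compare each mouse's CRF-minus-vehicle difference between ages. Take the first pair through to images before committing the rest.

If healthy untreated halves already show much internal receptor, slicing may have released CRF, leaving less surface receptor to respond. Try recovery in a reversible CRF1 antagonist, washed out just before treatment. This is unproven for CRF1, so check in the next pair that it lowers the baseline and that 100 nM CRF still works despite any carryover, then use the same recovery for both ages.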